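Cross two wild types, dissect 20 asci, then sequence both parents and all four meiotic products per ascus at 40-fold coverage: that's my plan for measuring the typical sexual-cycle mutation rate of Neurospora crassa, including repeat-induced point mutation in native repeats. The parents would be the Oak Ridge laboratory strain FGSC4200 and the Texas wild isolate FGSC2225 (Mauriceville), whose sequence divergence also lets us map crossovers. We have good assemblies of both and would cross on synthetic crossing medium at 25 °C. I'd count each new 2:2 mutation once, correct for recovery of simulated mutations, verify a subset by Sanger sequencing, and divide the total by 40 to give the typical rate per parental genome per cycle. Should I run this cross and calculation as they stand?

The quantity sought is a typical rate for the species, so the mutations must be detected, the denominator must be right, and the sampled genomes must be representative.

Detection is hardest in repeats, where reads map ambiguously. Good assemblies of both parents, 40-fold coverage, simulated mutations and Sanger checks address this, while parental sequencing excludes existing variants.

The denominator follows from the life cycle. Repeat-induced point mutation (RIP) acts in the haploid parental nuclei before they fuse, and a change fixed by then appears in two of four products. Twenty asci represent 40 parental genome passages, so dividing by 40 is correct for 2:2 events, although later changes confined to one product are excluded. Asci from the same perithecium can share premeiotic mutations, which would reduce the number of independent observations.

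Representativeness is more difficult, because those 40 passages sample only two genotypes. For ordinary replication errors, that might be tolerable. RIP, however, requires duplicated sequence, generally longer than about 400 base pairs and more than about 80% identical. Old repeats that have already diverged through RIP are poor substrates, whereas a recent duplication can be heavily mutated in one cycle. The rate therefore depends on which repeats each parent happens to carry, as well as on the efficiency of its RIP machinery.

A rough estimate shows the scale. One fresh 5 kb duplication contains about 5,000 G:C pairs across its two copies. Mutating just 2% gives 100 changes, whereas an illustrative background of one change per hundred million bases gives 0.4 in a 40 Mb genome. A single strain-specific duplication could thus dominate the total. Wild-type status does not exclude this, and additional asci would only refine the value for the same pair. The assemblies can reveal candidate substrates, but cannot show whether these parents are typical.

The calculation would therefore give a valid 2:2 rate for this cross, with a substantial risk of misrepresenting the species. The design should be changed to spread the asci, each from a separate perithecium, over several crosses involving additional unrelated isolates, keeping this cross as one of them. Rates should then be reported by parent of origin, with RIP separated from other mutations.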